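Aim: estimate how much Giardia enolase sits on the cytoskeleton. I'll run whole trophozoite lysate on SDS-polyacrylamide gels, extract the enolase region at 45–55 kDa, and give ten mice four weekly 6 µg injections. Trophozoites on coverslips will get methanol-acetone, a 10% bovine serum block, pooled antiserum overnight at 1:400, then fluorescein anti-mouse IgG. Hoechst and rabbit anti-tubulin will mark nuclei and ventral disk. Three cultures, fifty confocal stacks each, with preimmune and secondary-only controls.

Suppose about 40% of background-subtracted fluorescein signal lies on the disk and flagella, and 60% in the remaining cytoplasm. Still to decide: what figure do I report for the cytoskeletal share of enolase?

Suppose I report 40% and it proves wrong, although the preimmune and secondary-only slides were blank. Those controls show that staining depends on immunisation, but they cannot tell me what the mice were immunised against. That takes me back to the gel slice.

A 45–55 kDa cut from whole lysate contains every protein of that size. Enolase is about 48 kDa, and α- and β-tubulin run at about 50–55 kDa. Giardia builds its disk, eight flagella and median body from microtubules, so tubulin will be a major component of that slice, quite possibly exceeding enolase. Pooled serum from ten mice will very likely recognise it, and concentrated tubulin could readily supply the entire disk and flagellar signal. Overlap with rabbit anti-tubulin would look like confirmation, and a single band near 50 kDa on a western would not settle it. Other proteins in the slice, such as elongation factor 1α, could contribute to the cytoplasmic 60% too.

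I also wonder about methanol-acetone, which can lose soluble protein while retaining the cytoskeleton. That would inflate the share even with a specific antibody, although it is the lesser problem here.

I would report no figure for enolase. The 40% describes staining by an antiserum against mixed 45–55 kDa proteins, and its cytoskeletal part is most likely largely tubulin. I would use antibody raised or affinity-purified against recombinant enolase, validated by antigen competition and lack of tubulin binding, or tag the endogenous protein. Then I would repeat the imaging after formaldehyde fixation and check the share by blotting cell-equivalent soluble and cytoskeletal fractions.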